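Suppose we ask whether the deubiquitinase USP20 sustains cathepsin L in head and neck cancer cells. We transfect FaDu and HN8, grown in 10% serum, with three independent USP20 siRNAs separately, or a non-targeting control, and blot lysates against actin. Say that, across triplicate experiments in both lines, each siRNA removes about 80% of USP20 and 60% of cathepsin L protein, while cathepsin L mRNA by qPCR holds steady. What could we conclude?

Any siRNA can silence unintended genes, so we should ask whether the fall in cathepsin L could have come from something other than losing USP20. Off-target silencing depends largely on the sequence of each siRNA, especially its short seed region, so independent siRNAs hit mostly different sets of bystanders. To mislead us, all three would have to hit, by chance, cathepsin L or something that sustains it, and each would have to lower the protein by about the same amount in both cell lines. That is very unlikely. Because we transfected them separately, one rogue sequence cannot account for the result, and the non-targeting control covers the general effects of transfection. The simple explanation is the target they share.

The qPCR then tells us where the effect lies. With cathepsin L mRNA steady, a 60% loss of protein is not explained by reduced transcription or faster decay of the message. It must arise later, in translation or in the protein's turnover or trafficking. Faster degradation would fit the loss of a deubiquitinase, although whether USP20 acts directly on cathepsin L is a separate question from the one we asked.

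We can conclude that USP20 sustains cathepsin L protein in FaDu and HN8 cells by a post-transcriptional mechanism, with removal of about 80% of USP20 leaving the cells with roughly 40% of their normal cathepsin L.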